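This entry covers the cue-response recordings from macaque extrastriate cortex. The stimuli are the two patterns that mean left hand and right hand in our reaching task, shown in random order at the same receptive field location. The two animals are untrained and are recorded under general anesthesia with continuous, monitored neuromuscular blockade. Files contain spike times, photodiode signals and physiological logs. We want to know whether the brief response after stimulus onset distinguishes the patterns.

In an awake animal preparing a response, early cue tuning can come from tiny instruction-specific movements that pass a stillness threshold. There, one would first decode the instruction from residual motion in each animal. These animals are anesthetized and paralyzed, and have never learned to associate the patterns with a hand. Cue-dependent hand movement is therefore absent, and the ordinary stimulus comparison is appropriate.

1. Align spikes to the photodiode signal. Software timestamps can precede the actual display and distort latency estimates.
2. Exclude periods of unstable isolation or physiological state, using criteria set without reference to pattern preference. Electrode drift and anesthetic depth both alter firing.
3. Choose a response window in advance or from the average of both patterns. Picking the window with the largest difference would bias the test.
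4. For every trial, divide the spike count by the window duration and subtract the prestimulus rate. This expresses the response relative to ongoing activity.
5. For each neuron, calculate the difference between the two mean responses. Compare its absolute value with those obtained by repeatedly permuting pattern labels within recording blocks, which respects slow changes in state.
6. Control the false discovery rate across neurons, since testing many cells yields some positives by chance. Give effect sizes with confidence intervals so that readers can judge the strength of the preference.
7. Show time courses and summaries for each animal before combining them. This reveals whether one preparation dominates the result.
8. Report reliable differences as visual selectivity under anesthesia. No motion decoding is needed for that reading. Questions about choosing a hand belong to recordings made during the task.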